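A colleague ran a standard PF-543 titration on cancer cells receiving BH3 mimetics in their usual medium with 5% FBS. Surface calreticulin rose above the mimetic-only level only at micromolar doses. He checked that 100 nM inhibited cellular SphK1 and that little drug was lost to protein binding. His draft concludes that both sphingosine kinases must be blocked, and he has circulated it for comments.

The FBS in the treatment medium is a source of sphingosine-1-phosphate (S1P). Both of his controls concern the drug, and neither excludes serum replacing the product of the inhibited enzyme. He should withhold the conclusion and repeat the titration in delipidated serum.

After plating for 24 hours in complete medium, he should rinse and treat in 5% delipidated FBS, with ordinary FBS from the same lot alongside. Each needs a submaximal stimulus, starting near 0.25 µM ABT-263 and 0.125 µM AZD-5991 in the delipidated arm. He should dose PF-543 with and without stimulus for 20–24 hours, then express each combination relative to stimulus alone in its own medium.

An increase at 100 nM would indicate that SphK1 blockade suffices there. A persistent need for micromolar drug, with SphK1 still verifiably inhibited, would point toward SphK2 or another target.

Evidence for masking is limited, and delipidation changes more than S1P. He should check whether albumin-bound S1P, restored to his ordinary medium's measured level, suppresses any increase, and confirm the isoform genetically in delipidated serum.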